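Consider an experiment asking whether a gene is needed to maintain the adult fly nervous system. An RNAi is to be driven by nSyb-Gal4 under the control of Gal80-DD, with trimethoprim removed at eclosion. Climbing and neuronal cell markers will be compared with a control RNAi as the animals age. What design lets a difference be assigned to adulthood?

Rear on 1 mM trimethoprim at 18°C until eclosion. The reasoning starts from the fact that an adult phenotype combines developmental damage with later damage. Assigning it to adulthood requires the first contribution to be small. At 25°C, repression of this driver is partial, enough for Vps13D RNAi flies to emerge impaired. Cooling greatly reduces that leak, making it the default for untested lines too.

What remains may alter cells while sparing movement. So compare both day-1 climbing and a cellular phenotype before induction with controls, and count any defect already present as developmental.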